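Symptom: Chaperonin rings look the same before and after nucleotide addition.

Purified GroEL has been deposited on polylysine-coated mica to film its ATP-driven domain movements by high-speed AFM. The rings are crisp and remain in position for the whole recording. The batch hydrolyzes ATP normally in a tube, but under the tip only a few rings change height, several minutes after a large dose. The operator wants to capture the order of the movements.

Change the support before adding more ATP. Polylysine can make a working protein seem inactive, possibly because tight binding hinders its subunits or the positive coating captures nucleotide. Responses that should take seconds may stretch into minutes. Use the weakest attachment that permits imaging, and regain detail by averaging.

This recipe comes from the channel P2X4 and is only a starting point for GroEL. Neither the mechanism nor the separate benefit of KCl is established, so compare surfaces with pH and ATP delivery held constant.

1. Cleave fresh mica and leave it uncoated. Cover it with 1 M KCl, 10 mM Tris-HCl, pH 8.0, for 30 minutes at room temperature.
2. Rinse into imaging buffer. The starting formula is 25 mM Tris-HCl, pH 7.4, 137 mM NaCl and 2.7 mM KCl. For GroEL, supply magnesium and potassium as in your activity assay.
3. Let the protein adsorb for about 30 minutes, then rinse gently. Tune dilution and rinsing to leave at least ten separate rings per field.
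4. Add 200 µM caged ATP in imaging buffer, shielded from light. Calibrate how much free ATP your flash releases.
5. Capture a baseline and uncage during the scan. Begin at two frames per second, speeding up only if noise allows.
6. Accept that many rings will slide. Find them in every frame, align those that differ in orientation, and average about ten at each time after the flash.
7. Confirm that UV alone does nothing and that washing out ATP reverses the change.
8. Examine individual rings and averages without imposed symmetry. Forcing symmetry or picking only changed rings can inflate the effect. Parts of one ring should travel together.

If rings detach, try a supported bilayer that can hold them, which also provides a second surface for checking the response. A shape change alone does not demonstrate folding activity.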